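In the preprocessed ABIDE I release of resting-state fMRI data, the NIAK pipeline's "filtered" regional time series without global signal regression are identical to its unfiltered ones, because they are not band-passed. The corresponding CCS, CPAC and DPARSF series really are filtered. Comparing all four by their "filtered" labels therefore confounds pipeline with filtering. How the fault arose is unknown.

Before comparing pipelines, check what was actually done. For a few subjects and one brain atlas, subtract each pipeline's unfiltered series from its filtered series. A maximum absolute difference of zero means the option changed nothing. Then plot power spectra using each site's repetition time, since identical files could be both filtered or both unfiltered. For a 0.01–0.1 Hz band, look for a sharp drop above 0.1 Hz. Even unfiltered signal is mostly slow, and drift removal also suppresses the lowest frequencies.

If only the filtered variant shows the drop, trust the label. Otherwise, confirm the fault across subjects and match the processing, with the atlas fixed. If both variants are filtered, compare filtered series throughout. If neither is, compare unfiltered series throughout. If you then need filtered data, first try applying one filter yourself to them all. Measure the gap between pipelines before and after matching. If you model pipeline and filter effects together, refit without the affected pipeline, whose duplicates dilute the filter effect and create a spurious pipeline-by-filter interaction.

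In ABIDE I, matching removes the confound but leaves NIAK's much weaker connectivity. Filtering only slightly raises network contrast, the mean correlation within brain networks minus that between them. With everything unfiltered, NIAK's contrast is still near zero, against roughly 0.05–0.25 for the others, depending on the atlas. The cause is unknown. Check region ordering and alignment, then vary nuisance regression, removal of high-motion frames, slice timing, intensity normalization and registration individually. Among the other three pipelines, filtering matters about as much as pipeline choice in some networks.

Whether the fault affects NIAK's other files in this release, including autism participants, global-signal variants, voxelwise images and derived maps, isn't established. Check those before use, along with any other third-party release where filtering matters to your answer. With fast sampling, high motion or connectivity measures other than Pearson correlation, measure the filter's effect before treating it as small.

For this release's regional series without global signal regression, you can go straight to the other pipeline differences when comparing filtered CCS, CPAC and DPARSF series, unfiltered series from all four, or series you filtered identically yourself. Otherwise, verify the label first and match the filtering wherever it differs.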